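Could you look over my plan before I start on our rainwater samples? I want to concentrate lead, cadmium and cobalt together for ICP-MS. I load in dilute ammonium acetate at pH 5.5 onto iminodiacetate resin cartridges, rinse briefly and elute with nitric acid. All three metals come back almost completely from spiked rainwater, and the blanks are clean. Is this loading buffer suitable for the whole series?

Yes, keep it. Retaining all three metals from dilute buffer would worry me on a lead aptamer cartridge, where binding to the DNA backbone and support can pass for recognition and calls for a magnesium chloride medium. Your resin is iminodiacetate, a general chelator, and collecting these metals together is its job.

Condition, load, rinse and elute as you have been doing. Include a procedural blank and a spiked sample in each batch. Calculate each original concentration as the blank-corrected eluate concentration × eluate volume / sample volume, and let the spectrometer distinguish the elements.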